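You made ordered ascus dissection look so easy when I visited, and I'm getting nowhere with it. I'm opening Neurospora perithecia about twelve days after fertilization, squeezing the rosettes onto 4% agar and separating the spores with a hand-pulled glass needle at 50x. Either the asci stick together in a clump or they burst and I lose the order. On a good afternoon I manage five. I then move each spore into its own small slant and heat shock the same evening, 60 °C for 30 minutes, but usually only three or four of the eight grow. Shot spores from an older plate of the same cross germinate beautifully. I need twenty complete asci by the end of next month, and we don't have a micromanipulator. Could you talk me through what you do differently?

Your spores are probably just unripe, since shot ones germinate well. Keep the dissected spores in their slants at 25 °C for seven to ten days, protected from drying, before heat shocking. For the handling, try these changes:

- Start a few days later, as perithecia begin shooting, and choose asci with eight black spores.
- Tease rosettes apart in a drop of water, drag asci clear by the base, and let the water soak in so spores cannot float.
- Push spores out sequentially with a flame-rounded needle, then lift each on an agar block.

Shock two asci immediately and two after ageing to check. If germination stays poor, age whole asci on agar before separating them. Aim for 35 to 40 within three weeks to cover losses.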